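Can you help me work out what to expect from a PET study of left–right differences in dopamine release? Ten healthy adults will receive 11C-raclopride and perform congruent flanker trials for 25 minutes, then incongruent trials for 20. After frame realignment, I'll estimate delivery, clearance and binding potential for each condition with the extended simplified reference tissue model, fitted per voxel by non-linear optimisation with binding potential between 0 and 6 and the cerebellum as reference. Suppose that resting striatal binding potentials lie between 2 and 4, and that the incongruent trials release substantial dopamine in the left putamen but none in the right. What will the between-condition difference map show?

Let's start with the size of the signal. Dopamine competes with raclopride, so release lowers its apparent binding potential. If we take substantial release to mean roughly a 10–20% fall, a baseline of 3 becomes 2.4–2.7 on the left and stays at 3 on the right. At tracer doses, raclopride occupies few receptors, so saturation is not a concern.

Could the bounds distort that? They matter when estimates press against them. Our values begin between 2 and 4, and even a 30% fall from the lowest leaves 1.4, well clear of zero. An occasional noisy voxel may hit a limit, but within the allowed range the bounded fit has the same optimum as an unbounded one. The bounds should neither erase the change nor create a left–right difference.

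Next we set the tracer's response time against the time available. With tissue efflux of roughly 0.3 per minute and a binding potential of 3, effective clearance is about 0.3 divided by 4, giving a half-time near nine minutes. Twenty minutes of incongruent trials covers about two half-times, enough for much of the displacement to develop. Carbon-11 has a 20-minute half-life, so about a fifth of the activity remains at the end. The second condition will therefore be noisier, with delivery especially poorly constrained, and the short windows may bias binding estimates somewhat. However, both putamina share the same timing and reference curve, so that bias should be largely symmetric.

We should therefore see a fall in binding potential over the left putamen, roughly 0.3–0.6 for our illustrative release, which appears positive if we map congruent minus incongruent. The right should sit near zero, with noise and perhaps a small shared offset. The asymmetry will be clearest in the group average, and we should test it by comparing left and right changes directly.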